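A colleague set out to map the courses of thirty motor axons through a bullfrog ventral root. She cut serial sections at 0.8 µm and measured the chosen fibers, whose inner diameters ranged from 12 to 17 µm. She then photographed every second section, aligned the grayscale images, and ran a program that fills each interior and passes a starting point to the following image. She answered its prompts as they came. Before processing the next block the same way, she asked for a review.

Her procedure is reasonable, and she can keep it for the next block. Leaving out sections becomes a false economy when the targets are under about 4 µm across inside. Such profiles span few pixels, so a little wandering, shape change or misalignment puts the transferred seed outside them. Failures per step then climb enough to outweigh the reduction in steps.

Her narrowest target is 12 µm across, three times that size. A seed near its center has about 6 µm of interior on each side, and the minor displacements that lose a thin axon will leave it well inside. Any thin fibers elsewhere in the root do not affect the decision, because she is not following them. Photographing the intervening sections would double her imaging to address a problem these targets do not pose.

She should continue at 1.6 µm, correct any stops, and finish with the ordinary inspection for jumps in paths and abrupt changes in area, since a wrong fill does not always trigger a prompt.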